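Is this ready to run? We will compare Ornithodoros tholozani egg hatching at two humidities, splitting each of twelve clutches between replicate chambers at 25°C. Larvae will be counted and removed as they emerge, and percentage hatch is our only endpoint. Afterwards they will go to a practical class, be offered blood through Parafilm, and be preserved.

Variation among mothers is the usual objection, and splitting every clutch answers it.

The plan does put very small animals across a barrier from their food, which can depress any measurement that depends on their eating. These larvae feed poorly through film, probably because of their size, and anyone wanting nymphs should immerse them in blood overnight.

To distort your comparison, however, the missed meal would have to affect the count. Every larva is recorded before it meets a feeder, and none is needed for breeding. Many may stay flat in class, but your hatch percentages will already be fixed. Run it as planned, comparing the humidities within clutches.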